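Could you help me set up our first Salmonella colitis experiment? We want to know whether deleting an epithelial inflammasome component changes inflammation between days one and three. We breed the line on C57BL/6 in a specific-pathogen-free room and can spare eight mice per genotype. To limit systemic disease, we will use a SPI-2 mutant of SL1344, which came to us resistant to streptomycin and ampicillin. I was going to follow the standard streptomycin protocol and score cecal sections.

Use ampicillin as your pretreatment. After streptomycin, this mutant can reach high numbers while barely inflaming the cecum, leaving you little response to compare between genotypes. Ampicillin gives roughly 100-fold higher fecal lipocalin-2 on day one, more pronounced pathology, and more stable colonization across your whole window.

Draw both groups of eight from shared litters to control for the microbiota, and pretreat them identically. Give each mouse one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Twenty-four hours later, collect a baseline pellet for lipocalin-2, then gavage 5 × 10^7 CFU of your resistant strain.

The next day, measure both bacterial load and lipocalin-2, since a successful infection does not guarantee colitis. In mice with the intact gene, look for about 10^9 CFU/g and lipocalin-2 near 10,000 ng/g, against a working inflammation cutoff of 200 ng/g.

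If those controls carry plenty of bacteria without inflammation, revisit the pretreatment first. If they are well inflamed, go ahead and compare your section scores.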